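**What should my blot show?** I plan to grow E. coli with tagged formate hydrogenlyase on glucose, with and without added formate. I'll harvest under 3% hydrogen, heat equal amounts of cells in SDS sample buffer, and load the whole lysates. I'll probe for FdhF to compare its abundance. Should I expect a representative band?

**Best answer:** Looking for a loosely attached subunit after handling can give a falsely low result, because whatever detaches gets washed away. Your atmosphere makes that sound familiar. Purifying this complex under hydrogen yields active hydrogenase with barely any FdhF, which is why its FdhF contacts are studied after purification in air, despite the damage to the [NiFe] site.

But that loss requires a step that keeps the complex and discards free protein. You have no such step. Bound or unbound, FdhF remains in the lysate and enters the same lane. Expect a band near 80 kDa reflecting the total in each culture. Harvest in the chamber as planned, and compare the bands as usual.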